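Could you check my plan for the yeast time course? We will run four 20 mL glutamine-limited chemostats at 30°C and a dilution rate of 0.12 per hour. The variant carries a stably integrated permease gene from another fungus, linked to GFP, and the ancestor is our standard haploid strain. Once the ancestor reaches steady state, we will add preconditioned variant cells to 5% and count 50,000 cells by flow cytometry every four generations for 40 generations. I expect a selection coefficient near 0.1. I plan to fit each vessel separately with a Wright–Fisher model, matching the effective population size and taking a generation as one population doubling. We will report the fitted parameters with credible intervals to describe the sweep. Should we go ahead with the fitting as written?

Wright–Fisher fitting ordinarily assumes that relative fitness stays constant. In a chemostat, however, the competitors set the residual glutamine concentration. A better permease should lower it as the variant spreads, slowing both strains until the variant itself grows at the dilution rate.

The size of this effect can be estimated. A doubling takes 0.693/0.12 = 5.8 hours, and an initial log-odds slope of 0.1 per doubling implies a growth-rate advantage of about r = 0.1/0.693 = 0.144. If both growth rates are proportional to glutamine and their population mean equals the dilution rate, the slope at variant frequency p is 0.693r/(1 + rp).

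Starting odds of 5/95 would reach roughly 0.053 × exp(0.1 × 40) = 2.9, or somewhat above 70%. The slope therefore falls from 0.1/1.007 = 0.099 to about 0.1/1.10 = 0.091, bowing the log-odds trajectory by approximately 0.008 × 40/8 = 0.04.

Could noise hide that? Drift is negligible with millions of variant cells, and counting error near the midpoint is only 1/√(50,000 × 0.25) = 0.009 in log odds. But would detecting such a bend change the description of the sweep? Log odds rise by about 0.1 × 40 = 4 overall, so a bow of 0.04 is 1% of the signal. Even at the midpoint it shifts frequency by only 0.04 × 0.25 = 0.01, and real cytometry has scatter beyond counting error. A single coefficient between 0.091 and 0.099 tells the same biological story as either extreme.

Could any other fitted parameter be more sensitive to the model? The variant is added deliberately, and its foreign gene cannot arise by mutation in the ancestor, so there is no rate of origin to infer. The only other unknown is the starting frequency, which the early counts pin down. Beginning at steady state with preconditioned cells limits transients, and stable integration keeps GFP a reliable label.

Go ahead with the Wright–Fisher fitting as written, and report each vessel's starting frequency and selection coefficient per doubling with their credible intervals. Confidence is high that this is adequate for describing the sweep, which should look very nearly straight in log odds.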